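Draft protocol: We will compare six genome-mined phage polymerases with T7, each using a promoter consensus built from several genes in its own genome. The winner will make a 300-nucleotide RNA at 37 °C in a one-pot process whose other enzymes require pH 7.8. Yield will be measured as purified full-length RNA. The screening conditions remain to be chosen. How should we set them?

Comments: Truncated promoters would be the usual concern, but drawing each consensus from several genes addresses that.

Putting diverse enzymes in one buffer resembles a familiar trap, in which a default underrates candidates whose optimum lies elsewhere. Mined polymerases can peak near pH 6.5 and look two- to sixfold weaker in T7 buffer. That misleads, however, only if you could use them at their optimum. Your process must run at 7.8, so output there is exactly what you need to know. A single ordinary buffer is right.

1. Prepare the process buffer at pH 7.8, measured at 37 °C with nucleotides and magnesium present.
2. Run all seven enzymes in it at equal concentration for the intended process time.
3. Measure purified RNA mass, and the full-length fraction on a denaturing gel.
4. Multiply the two, and choose the highest.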